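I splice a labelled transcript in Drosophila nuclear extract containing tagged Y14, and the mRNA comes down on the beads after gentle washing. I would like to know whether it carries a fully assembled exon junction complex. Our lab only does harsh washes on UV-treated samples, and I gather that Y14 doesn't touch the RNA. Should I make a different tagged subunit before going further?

Writing off Y14 would cost you a useful bait. MAGOH–Y14 locks eIF4A3 around RNA so firmly that the whole assembly withstands 1% Empigen BB without UV, whereas loosely recruited eIF4A3 washes away.

Divide an unirradiated reaction between your gentle buffer and the same buffer with 1% Empigen, keeping the detergent in for binding and all washes. Subtract tag-only background and normalise to input. Spliced mRNA that persists indicates stable assembly. This behaviour is known from human extracts, so compare your two halves to see how well the fly complex holds.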